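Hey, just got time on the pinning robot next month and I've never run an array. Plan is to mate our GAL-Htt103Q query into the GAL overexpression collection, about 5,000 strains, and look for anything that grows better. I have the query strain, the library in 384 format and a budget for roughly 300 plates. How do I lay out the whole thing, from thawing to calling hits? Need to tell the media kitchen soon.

I'd screen diploids, which skips sporulation and takes about two weeks. Your library is roughly 14 plates, so order about 260 rectangular plates, keeping 40 in reserve. First confirm opposite mating types and different markers. Assuming a URA3 library, at 30°C:

- Thaw, mix and pin onto glucose lacking uracil for two days (14 plates, plus 14 backups).
- Grow query lawns meanwhile (14 selective plates).
- Pin both together on YPD for one day (14).
- Select diploids twice on double dropout glucose, one to two days each (28).
- Expand to 1536 quadruplicates on selective 2% raffinose for two days (14).
- Pin duplicates onto selective 2% galactose and glucose, photographing on days two to four (56).
- Also preinduce a copy on selective galactose overnight, then repin duplicates onto galactose (42). Q103 can aggregate before a co-induced suppressor acts, so direct pinning alone may miss hits.
- Allow about 65 more for the pilot and retests, mostly selective galactose and glucose.

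Pilot one plate both ways beforehand to confirm that diploids with empty vector really are inhibited. Preinduction may work differently on agar, so adjust its length or use liquid galactose until a GAL-HSP104 control grows evenly. Check that the query is [PIN+], since toxicity depends on it, and pin lightly, because heavy inocula hide toxicity. Ask for level plates, dried for two days.

Measure colonies with SGAtools or gitter, correct for plate and edge effects, and compare galactose with glucose, relying mainly on the preinduced set if the pilot supports it. Shortlist strains about three robust standard deviations above the median in at least three of four replicates. Retransform those plasmids into fresh query, spot test with and without preinduction, and check Q103 levels, since GAL repressors will score as hits.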